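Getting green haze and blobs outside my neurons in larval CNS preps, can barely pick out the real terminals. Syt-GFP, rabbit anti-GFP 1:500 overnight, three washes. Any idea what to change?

My best bet is too much antibody and too little washing, with aggregates making the blobs. I'd change these together:

- Dilute the primary to 1:1000 and 1:2000 in parallel, and use a highly cross-adsorbed secondary at 1:500 to 1:1000.
- Spin both antibodies for 10 minutes at top speed in a cold microfuge, and pipette from the top.
- Block for an hour in 5% normal serum in PBS with 0.3% Triton.
- Wash five times for 20 minutes in PBS-Triton after each antibody, rocking in at least 0.5 ml.

Include three controls to locate the source. Background without primary points to the secondary or autofluorescence. If it also appears without either antibody, it's autofluorescence, so fix for just 20 minutes in fresh 4% formaldehyde, remove the fat body and switch to a far-red secondary. Background in larvae with no GFP transgene that depends on the primary calls for preabsorbing it overnight on fixed wild-type tissue, or trying chicken anti-GFP.

If all three are clean, the signal is probably real Syt-GFP from weak driver expression elsewhere or overexpression. The reporter itself may also express without Gal4, so check your stock by staining and imaging reporter-only larvae identically. Rearing cooler reduces Gal4 activity if the driver is responsible, and a red membrane marker will show which puncta belong to your neurons. Also try imaging native GFP after a short fix, since the real terminals are often bright enough unstained.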